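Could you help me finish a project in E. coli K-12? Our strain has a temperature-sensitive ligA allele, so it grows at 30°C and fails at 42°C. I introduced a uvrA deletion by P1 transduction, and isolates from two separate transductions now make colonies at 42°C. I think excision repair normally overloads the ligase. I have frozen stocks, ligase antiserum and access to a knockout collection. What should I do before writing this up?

Use your antiserum to find out how much ligase those two transductants contain at 42°C. If your allele makes an unstable enzyme, they may simply have regained it. Defective ligation can promote mutations, and healthier variants can take over even at 30°C. Separate transductions share that pressure, so their agreement cannot establish your model.

Grow wild-type cells, the ligA parent and the exact isolates you plated at 30°C, then transfer them to 42°C. Use a time course to find when the parent's ligase disappears, and compare all four on one blot with a loading control at that point.

Should the transductants retain ligase, write that their growth coincides with restored enzyme and leave out the overload claim. Should the parent's ligase never decline, it may be stable but inactive, and you will have to depend on the following genetics.

Bring in a uvrC deletion as a second test of excision repair. Avoid uvrD, which also works in mismatch repair. If losing uvrC does nothing, your explanation is unlikely.

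Make fresh uvrA transductants from an early parental stock and score many immediately, as the nearest equivalent to fresh yeast tetrads. Real rescue should be typical of them, so blot any exceptional growers. Regulated degradation of tagged ligase would offer independent evidence.

Then trace the cause. In place of a backcross, move the deletion from each rescued isolate into the clean parent and see whether growth moves with it. Supply uvrA to the rescued isolates, and sequence ligA with its promoter. I can't give you odds on a suppressor, and the deletion itself could influence ligase abundance.

Write up your model if ligase stays depleted, uvrC agrees, and rescue transfers with the deletion and is undone by uvrA. You need all of these because a blot would miss a more active enzyme or a bypass.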